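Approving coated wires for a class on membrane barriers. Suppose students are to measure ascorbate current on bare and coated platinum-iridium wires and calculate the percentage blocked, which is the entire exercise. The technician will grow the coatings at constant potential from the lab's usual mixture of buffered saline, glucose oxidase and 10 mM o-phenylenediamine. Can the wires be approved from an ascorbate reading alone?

A hasty verdict would wrongly reject these wires for their dilute monomer. That concern applies to glucose sensing, where 10 mM gives about 50-fold less sensitivity than 300 mM and a blocking test misses the loss. Results differ between labs, so anyone measuring glucose should compare the two.

This class measures only ascorbate. Films from either concentration stop more than 99% of its current, and the enzyme's signal is never used. Keep the usual mixture, calculate 100 × (1 − coated current / bare current), and approve the wires on that figure.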